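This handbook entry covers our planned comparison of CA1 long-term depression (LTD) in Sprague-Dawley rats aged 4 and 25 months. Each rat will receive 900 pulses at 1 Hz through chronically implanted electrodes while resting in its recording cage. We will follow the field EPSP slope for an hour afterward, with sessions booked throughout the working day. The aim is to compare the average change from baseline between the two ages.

In rat CA1 slices, LTD at 1 Hz takes hours after cutting to appear, and an aged deficit at 3–5 hours largely closes by 5–7 hours. Slice comparisons therefore need matched times and separate reporting of those windows. Here the electrodes are in a living rat and no slices are cut, so there is no time since dissection to control. Use the ordinary design.

1. Allow both ages to recover fully from implantation and become used to the cage, because discomfort and stress can alter plasticity.
2. Interleave the ages across the booking sheet, so that neither is tied to one time of day.
3. Set the stimulus by the same rule in every rat and collect a stable baseline, because drift can pass for depression.
4. Deliver the train once the baseline is stable, since there is no slice recovery to wait for.
5. Calculate each rat's percentage change over the same final interval, so that each animal contributes one comparable value. Pool the sessions within each age and make a single comparison between the groups.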